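Flow cytometry with the antibody 7-239 is meant to measure how much of the receptor Siglec-1 a cell carries. However, the receptor grips sugars on its own cell, which hinders the antibody. Removing those sugars raises staining as though more receptor had appeared. In general, signal depends on exposure as well as amount.

**Exercise**

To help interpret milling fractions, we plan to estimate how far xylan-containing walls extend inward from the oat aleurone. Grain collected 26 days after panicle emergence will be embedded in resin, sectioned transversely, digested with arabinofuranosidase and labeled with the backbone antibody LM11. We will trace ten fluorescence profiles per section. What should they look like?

**Solution**

The profiles compare binding between neighboring tissues whose molecules may be decorated differently. When decorations get in a probe's way, the most obstructed tissue seems the poorest.

Xylan takes the place of Siglec-1, LM11 that of 7-239, and the backbone's side groups that of the cell's sugars. The match is imperfect, because a sugar-removing enzyme clears only part of the obstruction in oat. Where it falls short has to be learned from the tissue itself. Expect a bright aleurone, then a trough three to four cells wide, with weak labeling in the lobes. Taking that drop as a boundary would make the xylan-containing zone far too shallow.

The layers in the trough label strongly after NaOH, probably through loss of acetyl groups, which arabinofuranosidase cannot remove. Therefore swell sections for 30 minutes in 2 M urea, wash in PBS, and try 0.1 M NaOH for 30–60 minutes at room temperature. Wash until neutral before blocking and labeling. Choose the mildest treatment at which signal plateaus and sections stay intact, and trace those sections for xylan's location, without converting brightness into content.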